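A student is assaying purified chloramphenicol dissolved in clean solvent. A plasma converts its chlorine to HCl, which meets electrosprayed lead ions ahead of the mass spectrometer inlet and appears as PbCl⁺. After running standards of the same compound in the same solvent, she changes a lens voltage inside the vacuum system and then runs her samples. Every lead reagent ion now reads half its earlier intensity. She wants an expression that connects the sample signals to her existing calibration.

A recorded ion count is the number of ions formed multiplied by the fraction transmitted to the detector. Call that fraction T, the reagent ion population N, and the chlorine concentration C. In the linear range, the blank-subtracted chloride signal is A = TkNC, where k describes the average reactivity. The summed reagent signal is R = TN. Dividing gives A/R = kC.

This derivation assumes that R counts every ion able to ionize HCl. A phosphorus matrix can break that assumption by creating PbH₂PO₄⁺, which is left out of R but probably still reacts. R then falls further than A, and the ratio reads high.

Here, however, samples and standards have the same clean composition, and the lens acts after the chemistry is over. It changes T without creating any new reactant, so ordinary normalization applies:

C(sample) = C(standard) × (A/R)(sample) / (A/R)(standard).

With R halved, she should double her sample signals and use the existing calibration. Reinjecting one standard will confirm that the lens affects these neighboring masses equally.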